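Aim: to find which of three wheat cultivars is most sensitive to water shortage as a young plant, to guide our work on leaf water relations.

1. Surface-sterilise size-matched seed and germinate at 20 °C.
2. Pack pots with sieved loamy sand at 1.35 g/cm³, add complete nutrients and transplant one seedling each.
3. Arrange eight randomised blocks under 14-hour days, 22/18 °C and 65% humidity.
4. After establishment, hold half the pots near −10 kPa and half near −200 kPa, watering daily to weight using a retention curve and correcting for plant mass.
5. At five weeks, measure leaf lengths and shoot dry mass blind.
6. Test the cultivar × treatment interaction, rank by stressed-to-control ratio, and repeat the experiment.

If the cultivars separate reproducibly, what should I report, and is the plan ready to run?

My first question is what the dry pots actually impose on a seedling. Differences in starting vigour are reasonably handled by matched seed and stressed-to-control ratios. Waterlogging seems unlikely in loamy sand at −10 kPa, and complete nutrients should limit deficiency, although drying will slow their diffusion. Plant mass is already allowed for in the weighing.

Drying also makes soil stronger, however, because suction pulls the grains together. Roots meeting greater resistance can signal the shoot to slow leaf elongation even when the leaves have enough water, and wheat cultivars can differ in that response. A density of 1.35 g/cm³ is fairly loose for this texture, which eases my concern, but resistance could still rise substantially by −200 kPa. Leaf length and shoot mass cannot distinguish the two causes. The apparently most drought-sensitive cultivar might therefore be the one most sensitive to hard soil, and repetition would reproduce that ranking. This matters when the choice will guide work on leaf water relations.

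I also doubt that watering to weight will give uniform suction. Dry loamy sand conducts water poorly, so a small daily addition may wet the top while deeper soil stays dry. That still imposes a real shortage, so I would keep the method, understanding −200 kPa as a nominal value derived from average water content.

I would make one addition before running the plan: a well-watered treatment for each cultivar, packed to approach the penetrometer resistance of the dry pots while remaining adequately aerated. I am confident that drying will strengthen this soil, but unsure whether it will do so enough to alter the ranking. If the cultivars separate similarly in moist, strong soil, impedance is a plausible explanation, whereas separation only in dry soil would favour water shortage. From the present design alone, I would report the interaction and ratios as differences in young shoot growth under soil drying, with the contributions of water supply and soil strength unresolved.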